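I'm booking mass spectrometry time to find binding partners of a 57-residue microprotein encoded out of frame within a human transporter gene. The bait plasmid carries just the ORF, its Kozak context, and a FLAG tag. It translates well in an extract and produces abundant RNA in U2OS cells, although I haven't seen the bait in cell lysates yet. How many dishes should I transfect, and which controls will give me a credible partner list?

The usual answer is to scale up and compare against empty vector, but a pulldown with almost no bait mostly identifies background. Your clone omits native upstream sequence that may help ribosomes recognize its start. Without it, they can scan past even on plentiful mRNA. The extract result offers little reassurance, because a long leader can win with plasmids, help less with transfected mRNA, and lose in extracts.

Before booking, build two more plasmids. Give one everything from the relevant transcript's 5′ end to the ORF, which can help even though it brings competing AUGs. Give the other that same leader with those AUGs mutated. Leave the tag and 3′ region unchanged.

Transfect all three into U2OS cells and compare bait and mRNA. The AUG-free native leader is the one to try for yield, although support comes from just one gene in one cell line. Confirm that the band disappears when you mutate the bait's start codon.

Then set the dish count from a pilot pulldown with the best construct. Run at least three independent replicates, using its start mutant as the negative control.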